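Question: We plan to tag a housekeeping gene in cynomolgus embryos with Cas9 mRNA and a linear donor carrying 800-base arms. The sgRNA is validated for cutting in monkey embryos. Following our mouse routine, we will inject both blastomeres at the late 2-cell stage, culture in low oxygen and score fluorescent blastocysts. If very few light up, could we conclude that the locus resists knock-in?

Best answer: Most people would first blame the guide, but yours is known to cut in these embryos. I would look at the schedule, which was optimised in another animal. Stages that look alike need not behave alike, so a borrowed optimum can depress a result while something else takes the blame.

Here the borrowed item is 2-cell injection. It roughly doubles knock-in in mice, yet in cynomolgus embryos zygotes do best, 2-cell embryos much worse and 4-cell embryos worst, despite being closer to genome activation. Nobody knows why, and the evidence is narrow, but you could end up abandoning a usable locus.

Before judging it, inject 1–3 pl into zygotes once two pronuclei are visible, checking from about six hours after sperm injection. For a further gain, suppress competing end joining with CasRx mRNA at 100 ng/µl and three or four POLQ guides at 50 ng/µl each, and compare with control guides within each collection.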